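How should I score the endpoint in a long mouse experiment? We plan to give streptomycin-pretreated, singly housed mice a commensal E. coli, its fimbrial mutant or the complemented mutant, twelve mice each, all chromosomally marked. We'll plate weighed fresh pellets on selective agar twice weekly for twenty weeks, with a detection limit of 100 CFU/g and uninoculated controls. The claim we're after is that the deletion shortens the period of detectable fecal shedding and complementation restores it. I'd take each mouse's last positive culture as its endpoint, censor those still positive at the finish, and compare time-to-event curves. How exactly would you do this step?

The claim concerns detectable shedding, which is exactly what the plates measure. A mouse could retain E. coli in its gut below 100 CFU/g, but that would undermine only a claim of clearance.

Could later positives be misleading? Single housing largely removes reinfection from cage mates, uninoculated controls reveal contamination or resistant background flora, and chromosomal markers are unlikely to be lost as plasmids can be. Reingestion of a mouse's own feces is part of this model in all three groups. Streptomycin shapes the niche, but does so for every strain.

Intermittent detection deserves more thought. Counts near the limit will flicker, so using the first negative would end shedding too early. The last positive avoids that, given that every mouse is sampled for all twenty weeks. A mouse turning negative just before the finish is slightly ambiguous, but with about forty samples each, this should matter little unless many are hovering at the limit then. Twice-weekly sampling gives ample resolution, and twelve mice per group should reveal a large difference, though perhaps not a subtle one.

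I am therefore fairly confident that the proposed endpoint is sound, and I would go ahead with it. I would score days from inoculation to the last positive culture, regardless of intervening negatives, and censor mice positive at the final sample. Any mouse lost while still shedding would be censored at its last sample, and one never positive would be an event at time zero.

I would then plot Kaplan-Meier curves and run two prespecified log-rank comparisons, mutant against parent and mutant against complemented strain, reporting restricted mean shedding times through week twenty with confidence intervals. The claim holds if the mutant stops earlier than both and the complemented strain's estimate lies close to the parent's.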